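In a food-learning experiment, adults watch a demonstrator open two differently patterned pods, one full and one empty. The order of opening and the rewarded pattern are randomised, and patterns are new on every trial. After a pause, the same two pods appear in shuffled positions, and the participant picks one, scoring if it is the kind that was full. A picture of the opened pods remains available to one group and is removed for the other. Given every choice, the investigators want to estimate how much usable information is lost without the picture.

Begin with the ways a wrong answer can arise. In searches allowing several picks, removing a demonstration can induce some adults to replay it completely, including its failures. Mean error then mixes copying with forgetting, and individuals must be classified first. Here two pods are demonstrated and only one can be picked. A complete replay is impossible, and having been opened favours neither pod. The standard correction for guessing therefore applies.

Let r be the probability that a participant has the answer available when choosing. That person is then correct, and otherwise guesses with success 1/2. Accuracy is thus

a = r + (1−r)/2,

which rearranges to r = 2a − 1.

Calculate this for each participant and average within groups. The loss due to removing the picture is

Δr = 2(a₁ − a₂),

where a₁ is mean accuracy with the picture and a₂ is mean accuracy without it. Obtain a confidence interval by resampling participants within each group. Under this know-or-guess model, with similar attention in both groups, Δr estimates the memory cost.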